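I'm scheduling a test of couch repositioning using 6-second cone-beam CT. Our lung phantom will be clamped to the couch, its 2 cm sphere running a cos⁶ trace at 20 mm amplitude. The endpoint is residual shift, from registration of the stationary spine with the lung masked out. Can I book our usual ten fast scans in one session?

Phantom slippage would be most people's concern, but the clamps deal with that.

Your plan also images uneven motion quickly, so briefly visited positions get too few views to reconstruct clearly. With this sphere, the contour matches the 4DCT maximum intensity projection up to 10 mm amplitude, then collapses by 15 mm to about 1.2 times the static volume, 40% of the envelope or less.

Expect that in your images. It could only mislead you if the sphere entered the measurement, though, and you have masked it out. The spine holds one position in every projection. Book the ten fast scans, register each on the spine, and report the mean and spread of the shifts.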